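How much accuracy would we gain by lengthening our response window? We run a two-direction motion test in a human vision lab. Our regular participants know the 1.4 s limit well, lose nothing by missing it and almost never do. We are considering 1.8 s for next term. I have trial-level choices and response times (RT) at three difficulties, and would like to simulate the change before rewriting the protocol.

Most people would fit a fixed-bound diffusion model and move the cutoff. That only adds the few trials that previously timed out, and assumes the window has no effect on how people decide.

Yet an unpenalized limit can itself make people accept less and less evidence. Omissions become rare, and accuracy falls gradually to around chance at the limit, even on easy trials. A fixed-bound model can miss that endpoint by some 20 points. If your participants behave this way, they may adjust their thresholds once they learn the longer window, changing earlier decisions too. Results across labs are inconsistent, so establish what yours do first.

1. Tabulate misses for every participant and difficulty.
2. Regress trial correctness using logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0). Restrict b1 to zero or above to accommodate early guesses. Try a grid of breakpoints a and keep the one with the least squared error.
3. Take each prediction at 1.4 s and compute a group confidence interval. Avoid the slowest bin, which includes earlier, better responses.
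4. See whether a steep drop, a near-chance endpoint and scarce misses all occur. Drift variability alone cannot push accuracy that low without too many timeouts.
5. Validate the extrapolation. The RT tail should be smooth, and the regression should not invent a chance endpoint in fixed-bound simulations.
6. Fit models with and without a rising urgency signal shared by both accumulators, allowing drift variability in each. Leave the signal's offset and shape free.
7. Judge them on omissions and late accuracy as well as BIC, which is barely affected by sparse late trials.

If urgency wins, simulate 1.8 s with the signal unchanged and with it stretched to the new window. Treat these as scenarios, since your data cannot reveal how people will adapt, and pilot the new limit with enough practice.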